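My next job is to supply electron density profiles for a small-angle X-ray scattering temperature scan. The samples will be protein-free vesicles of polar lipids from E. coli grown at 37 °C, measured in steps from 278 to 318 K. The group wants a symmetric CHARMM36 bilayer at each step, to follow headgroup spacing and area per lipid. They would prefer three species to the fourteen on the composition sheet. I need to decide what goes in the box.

Ordinarily I would keep the commonest native chains and drop the rest, but that can leave the bilayer modestly over-ordered and about 0.05 nm too thick. The excess order is most pronounced in the cold, so it could distort the trend across the scan. Different labs get different answers here, and I should establish ours.

First I need to count chains. For each class I'll calculate Σxᵢnᵢ/ΣxᵢNᵢ, with xᵢ the mole fraction, nᵢ that lipid's chains in the class and Nᵢ all its chains, which is four for cardiolipin. I want about 37% saturated, 38% unsaturated and 25% cyclopropanated. I mustn't put palmitoyl on every sn-1 out of habit. That gives 50% saturated, enough for partial gelling at 277 K, just a degree below our first point. One lipid can do without a saturated chain.

Next I'll build the balanced native model and the full mixture, and run replicates of both at 278 K with identical settings. I'll compare area per lipid, thickness and tail order. If they agree, I can keep the native chains.

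If the small model is too ordered, I'll try 18:1 Δ9 instead of Δ11. It isn't the native chain, but it packs less tightly. A suitable recipe is 72% POPE, 23% phosphatidylglycerol with two cy17:0 cis-9,10 chains, and 5% cardiolipin carrying one cy17:0, two palmitoyls and one oleoyl. That comes to 39% saturated, 37% unsaturated and 24% cyclopropanated.

I'll put that version through the same comparison. I expect it to remain slightly thick at the cold end, so I'll agree on a tolerance for headgroup spacing with the group beforehand. If it passes, I'll use it at every temperature. If it fails, or there is no time to compare, I'll generate the profiles from all fourteen lipids.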